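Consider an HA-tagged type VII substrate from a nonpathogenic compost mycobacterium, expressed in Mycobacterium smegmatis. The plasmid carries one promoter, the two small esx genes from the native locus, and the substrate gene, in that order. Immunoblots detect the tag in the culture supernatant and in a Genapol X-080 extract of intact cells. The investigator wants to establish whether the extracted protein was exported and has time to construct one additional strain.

The preferred strain lacks both plasmid-borne esx genes. A secretion motif substitution is less dependable, because it can abolish the supernatant band without weakening the extract band. Removing the pair can eliminate both.

1. Make the deletion without disturbing the promoter or the substrate's ribosome-binding site, reading frame, motif or tag.
2. Immunoblot four fractions from each strain: whole cells, supernatant, detergent extract and extracted pellet.
3. Verify that enough substrate is made for a blank extract to be informative. Blocked substrates often do not accumulate.
4. Probe a lysis marker and an endogenous surface protein to check cell integrity, extraction and general export.
5. Accept the control only when substrate is present in cells and undetectable in both extract and supernatant.

Persistent extract signal may reflect chromosomal esx copies, export independent of the pair, or nonspecific extraction, and calls for a mutant of the responsible secretion system. Separating soluble from insoluble lysate cannot replace these checks. Because the recommendation has only limited, qualitative support, validate it for each protein and confirm exposure by staining intact cells.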